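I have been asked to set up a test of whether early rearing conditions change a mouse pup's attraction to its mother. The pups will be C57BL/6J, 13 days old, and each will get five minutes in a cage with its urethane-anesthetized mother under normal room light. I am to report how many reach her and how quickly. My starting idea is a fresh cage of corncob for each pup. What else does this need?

I should rethink that floor. Experience at the bench says most pups this age freeze on completely clean bedding, for reasons unknown, and I could mistake that for weak attachment. With 30 cc of their own cage's soiled bedding stirred into 100 cc of clean corncob, I can expect about nine in ten normally reared pups to approach. That makes the recipe workable, though it isn't proof from a direct comparison. I will spread a fresh batch for each pup and give immobility its own column beside approach.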